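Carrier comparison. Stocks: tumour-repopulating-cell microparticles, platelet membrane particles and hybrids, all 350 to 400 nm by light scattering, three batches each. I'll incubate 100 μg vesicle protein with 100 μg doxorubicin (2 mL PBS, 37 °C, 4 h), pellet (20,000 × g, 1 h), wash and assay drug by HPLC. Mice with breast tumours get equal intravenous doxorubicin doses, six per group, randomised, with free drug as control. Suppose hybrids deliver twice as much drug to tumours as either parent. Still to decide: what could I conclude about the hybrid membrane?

Your sizes describe the stocks, so it is worth asking whether loading could change them. Doxorubicin is a cationic amphiphile that can bind anionic membranes and promote aggregation, and pelleting can leave clumps. To explain a twofold advantage, though, the change would have to be substantial and affect the hybrids differently from both parents. You are using only about 90 μM drug in isotonic buffer at 37 °C, with no electroporation, sonication or solvent during loading, and all three carriers get the same spins. A large selective size change is unlikely, so the stock measurements are a reasonable basis for calling them size-matched.

Loading efficiency could also differ, so that equal drug doses contain different amounts of membrane. That would matter if one group received enough extra material to saturate clearance by liver and spleen. Similar-sized vesicles loaded identically are unlikely to differ that much, and your HPLC results will already show how much of each preparation a dose requires.

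You could reasonably conclude that the hybrid membrane makes a better doxorubicin carrier than either parent in this model, delivering about twice as much drug to the tumour at the time sampled, with size an unlikely explanation. The result would not tell you whether the membrane achieves this through longer circulation, better drug retention or stronger tumour binding. Claims about specific homing or better tumour control would need their own measurements, but the delivery comparison stands as planned.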